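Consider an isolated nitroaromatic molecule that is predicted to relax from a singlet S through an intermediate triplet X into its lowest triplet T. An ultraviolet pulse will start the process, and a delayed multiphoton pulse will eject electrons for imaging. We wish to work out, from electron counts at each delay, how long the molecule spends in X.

Each state contributes its population N multiplied by its ionization efficiency σ:

I(t) = σ_S N_S(t) + σ_X N_X(t) + σ_T N_T(t).

The middle term vanishes if either factor is tiny, so its absence cannot establish rapid decay. Ionization favors removing one electron without rearranging others, so σ_X might be small if X's preferred cation state is out of reach.

Absorption weights the populations differently:

ΔA(λ,t) ∝ Σ Δε_i(λ) N_i(t),

where Δε_i is state i's absorption coefficient minus the ground state's. Hence, record broadband transient absorption at the same pump wavelength, in an alkane and an alcohol. For nitrobenzene at 267 nm, this exposes a roughly 5 ps step that imaging misses, though solution lifetimes don't transfer to isolated molecules.

Transfer from X to T changes only populations, giving a matched decay and rise with fixed band shapes. Cooling changes Δε itself, shifting or narrowing bands.

Therefore, retain fast decay as plausible if nothing extra appears, fit cooling first if shapes change, and calculate X's ionization channels if fixed bands exchange intensity.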